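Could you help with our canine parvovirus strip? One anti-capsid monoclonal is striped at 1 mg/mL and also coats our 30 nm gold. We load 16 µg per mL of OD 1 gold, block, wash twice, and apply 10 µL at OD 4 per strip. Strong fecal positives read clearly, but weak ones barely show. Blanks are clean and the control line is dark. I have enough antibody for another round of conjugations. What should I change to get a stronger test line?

In your strip, the virus spends its whole migration with the gold and only moments at the test line. Since both use the same epitope, detector may cover the sites needed for capture. More antibody per particle or more particles per strip can therefore weaken the line. Washing removes free antibody but leaves this competition, and a repetitive capsid is no guarantee against it.

Evidence for this masking is limited, and labs disagree on the best dose. Some strips peak near OD 0.5, while others improve until background stops them at OD 4–6. Check both directions on yours.

1. Titrate antibody onto OD 1 gold and challenge with salt. The lowest amount that keeps A540/A620 near its unaggregated value, about 3, is your minimum stabilizing loading.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that minimum, adding levels if needed to bracket your present 16 µg/mL. Check the spectra, since underloaded gold can aggregate.
3. Test every conjugate at OD 0.5, 1, 2, 4, 6 and 8, always using 10 µL. This crossing matters most. Nominal antibody per strip is loading × OD × volume, currently 16 × 4 × 0.010 = 0.64 µg.
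4. Run positives and blanks at least in duplicate, including a weak positive in fecal extract, where masking should hurt most. Map line intensity and background against both factors.
5. Pick the strongest stable condition with clean blanks. If it sits on an edge of the grid, extend the grid.
6. If you need more signal, try more capture antibody or another running buffer.

A line that fades as detector rises at fixed antigen suggests masking. One that strengthens when you dilute the sample suggests the classical hook or fecal interference. Finish by comparing the old and new detection limits with replicated serial dilutions.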